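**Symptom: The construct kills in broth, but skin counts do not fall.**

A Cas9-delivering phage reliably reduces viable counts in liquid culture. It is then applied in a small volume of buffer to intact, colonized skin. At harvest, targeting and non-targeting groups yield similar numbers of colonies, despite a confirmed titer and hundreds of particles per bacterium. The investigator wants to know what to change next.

**Likely cause:** Killing depends on the bacterium making Cas9 and guide RNA after DNA entry, and it takes hours. Small liquid doses dry on skin in approximately 15 minutes, probably curtailing expression even when adsorption succeeds.

**Remedy:** Keep the site hydrated before trying a larger dose or a new guide.

1. Verify that a sterile hydrogel without antimicrobials leaves the phage active and the bacteria viable.
2. Just before use, gently combine 10 µL of stock with about 40 µL of gel. Make non-targeting and phage-free controls likewise.
3. Coat the full patch and leave it wet. Let animals wake individually without loose bedding.
4. Compare the time it stays moist with the broth killing time. If it falls short, give all groups extra gel or a non-absorbent cover, and sample covers at harvest.
5. Score killing within each vehicle as mean log₁₀ CFU for non-targeting phage minus that for targeting phage.

**Limits:** Evidence is sparse, and gel may also act by improving contact. Parallel buffer groups will reveal whether the vehicle matters. Naturally moist sites may not need gel.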